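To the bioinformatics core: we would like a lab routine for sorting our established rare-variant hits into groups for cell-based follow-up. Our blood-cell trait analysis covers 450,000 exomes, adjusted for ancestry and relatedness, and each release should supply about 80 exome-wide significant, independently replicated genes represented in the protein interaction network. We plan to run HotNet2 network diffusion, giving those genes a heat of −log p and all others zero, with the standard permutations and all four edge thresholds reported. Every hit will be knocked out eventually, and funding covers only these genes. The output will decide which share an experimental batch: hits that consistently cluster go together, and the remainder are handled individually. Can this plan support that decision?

The plan requires that diffusion can connect related hits, that the groups contain the genes to be knocked out, and that imperfect grouping is tolerable. Replication and network membership are already established, so the main uncertainty is how HotNet2 treats such sparse heat.

HotNet2 weights each directed link by the network influence of one gene on another, multiplied by the source gene's heat. It then removes weak links and reports strongly connected components, in which every member can reach every other. A gene with zero heat sends nothing and therefore cannot join a cluster. This would defeat a search for new candidates, but here only the roughly 80 hits are funded. Influence is also calculated over the whole network before heat is applied, so two hits can still cluster through an unscored partner.

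Unequal heat is the next risk, since −log p can vary widely in 450,000 exomes. A very strong hit sends heat to many genes, but clustering requires a return path, which limits its ability to absorb weaker hits. Stronger hits will still tend to group more readily, and poorly characterized genes may remain alone. Those genes are handled individually, so none is lost.

The permutations might show no significant excess of clusters, and membership may vary with the edge threshold. However, sharing a batch makes no claim that a pathway has been discovered, and reporting all four thresholds shows which groups persist. Because every hit is eventually knocked out, a mistaken or missed grouping costs only some efficiency.

The plan can therefore support the batching decision. It should proceed as written, with consistently clustered hits sharing a batch and the remainder handled individually.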